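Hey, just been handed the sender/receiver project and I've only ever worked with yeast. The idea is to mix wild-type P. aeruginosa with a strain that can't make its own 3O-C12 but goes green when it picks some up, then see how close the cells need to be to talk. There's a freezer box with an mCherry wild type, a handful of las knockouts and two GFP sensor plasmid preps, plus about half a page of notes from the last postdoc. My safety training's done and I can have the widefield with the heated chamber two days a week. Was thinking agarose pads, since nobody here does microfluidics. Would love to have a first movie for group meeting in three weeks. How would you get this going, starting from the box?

Agarose pads will work well, but first establish a good receiver.

- In week one, streak the strains, PCR-check the knockouts and sequence both plasmids. Electroporate the sensor into a lasI knockout with chromosomal lasR (the receptor gene) intact. A plasmid's lac-driven lasR doesn't always make enough receptor, so test it before relying on it.
- In week two, check induction from 1 nM to 10 µM 3O-C12, since sensitivity varies between setups. Then mix washed, uninduced exponential cells (GFP can linger for hours) at about one sender per 100 receivers and spot 1 µL at OD600 0.02 onto 1.5% agarose in defined medium.
- In week three, image phase, GFP and mCherry every 10 minutes for 8 hours at 37 °C. Seal the pads and preheat the chamber to limit drift.

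Keep receiver-only controls, with and without signal, on separate pads. The signal travels far, so if everything turns green, use fewer senders or spot the strains separately.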